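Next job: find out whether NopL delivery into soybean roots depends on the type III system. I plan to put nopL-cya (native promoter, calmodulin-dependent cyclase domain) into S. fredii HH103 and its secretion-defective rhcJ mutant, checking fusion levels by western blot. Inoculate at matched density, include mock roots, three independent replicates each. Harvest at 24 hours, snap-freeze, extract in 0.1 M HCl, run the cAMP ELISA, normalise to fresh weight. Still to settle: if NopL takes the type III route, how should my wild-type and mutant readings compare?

Let's start with what switches the reporter on. The cyclase needs calmodulin, which soybean cytosol has and the bacterium lacks. Root flavonoids induce both nopL and the secretion machinery, so wild-type cells contacting the root can deliver the fusion and generate cAMP.

Could we get cAMP without delivery? Plants and rhizobia make some themselves, but to fool us that background would have to be substantially higher with the wild type. Basal plant levels are low and covered by our mocks, while the matched mutant carries the same bacterial cyclases. At 24 hours, we have no nodules to create a large difference in bacterial load.

What about undelivered fusion meeting calmodulin when we grind the roots? That would need active enzyme, ATP and time. Snap-freezing and extracting directly into 0.1 M HCl deny it those conditions. Fusion secreted outside the cells has little ATP or calmodulin available, so its contribution should also be small. Our western, run on flavonoid-induced bacteria, checks that a low mutant reading isn't simply poor expression.

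If NopL takes the type III route, we should see clearly more cAMP per gram of fresh weight with wild-type HH103, while the rhcJ mutant stays at or near mock. The size of the increase is hard to predict because only some root cells receive the protein. With comparable fusion levels in both strains, that pattern supports type III-dependent delivery.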